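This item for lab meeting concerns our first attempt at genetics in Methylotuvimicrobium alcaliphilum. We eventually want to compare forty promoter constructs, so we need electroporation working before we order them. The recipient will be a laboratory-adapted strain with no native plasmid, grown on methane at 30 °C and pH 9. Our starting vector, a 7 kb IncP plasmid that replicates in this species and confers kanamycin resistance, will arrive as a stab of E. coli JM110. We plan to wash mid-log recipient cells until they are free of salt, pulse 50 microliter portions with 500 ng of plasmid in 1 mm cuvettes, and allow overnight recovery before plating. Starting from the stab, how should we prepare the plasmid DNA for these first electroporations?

The easy route is to grow the stab and purify the plasmid directly. However, JM110 lacks Dam and Dcm methylation, so that also chooses how our DNA looks to the recipient's restriction systems.

Unmethylated DNA helps if the recipient attacks methylated sites. But if it has a conventional restriction enzyme whose sites overlap those of Dam or Dcm, methylation could protect the plasmid, making JM110 the worse source. It might also make no difference. Arriving in JM110 doesn't show that the plasmid needs that host, and laboratory adaptation doesn't mean our recipient has lost restriction.

Other explanations for failure are easier to dismiss. The vector replicates in this species, there is no resident plasmid to compete with it, and 7 kb is a manageable size. Overnight recovery should allow resistance to develop. None of that protects incoming DNA from cutting, and with only one preparation we could mistake restriction for bad pulse settings.

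Could we use plasmid isolated from the recipient itself? That should carry the right methylation, but requires getting it in first and would be cumbersome for forty constructs. Comparing two E. coli hosts costs only a few days.

So let's streak the stab on kanamycin, isolate plasmid and transform some into a Dam-positive, Dcm-positive strain such as DH5α. We then prepare DNA from both hosts with the same kit, using generous cultures for this low-copy vector, elute in water, and pulse 500 ng of each into the same batch of cells.

As precautions, we should use the nuclease-removal wash and check both preparations on a gel, since JM110 retains endonuclease I, and include a no-DNA pulse to reveal background growth.

I expect modest colony numbers and can't confidently predict the better source. I am confident the comparison is worth making before we choose a host for the forty constructs.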